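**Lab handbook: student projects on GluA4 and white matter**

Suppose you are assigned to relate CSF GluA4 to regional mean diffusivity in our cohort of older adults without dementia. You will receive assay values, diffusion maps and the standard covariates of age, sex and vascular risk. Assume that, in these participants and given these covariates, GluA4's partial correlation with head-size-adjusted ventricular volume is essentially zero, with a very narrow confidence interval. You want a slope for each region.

1. Consider ventricular size. When it tracks a synaptic protein, the protein's association with diffusivity can weaken on adjustment, and models with and without it are needed. Here the two are precisely shown to be unrelated, so ventricular size cannot be producing the slope.
2. Keep the specified participants and covariates, because that reassurance applies to them.
3. Regress each region's mean diffusivity on GluA4, age, sex and vascular risk, since this answers the question directly.
4. Report the usual coefficients and confidence intervals, with no ventricular adjustment.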